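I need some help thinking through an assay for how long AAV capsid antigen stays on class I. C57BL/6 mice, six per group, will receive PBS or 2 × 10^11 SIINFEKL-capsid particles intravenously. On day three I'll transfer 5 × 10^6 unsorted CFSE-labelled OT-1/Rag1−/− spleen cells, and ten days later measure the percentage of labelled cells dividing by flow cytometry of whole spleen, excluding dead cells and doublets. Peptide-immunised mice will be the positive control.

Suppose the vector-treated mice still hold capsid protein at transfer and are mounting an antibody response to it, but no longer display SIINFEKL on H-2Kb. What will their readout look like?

The vector-treated mice should look like the PBS group. Most labelled cells will remain CFSE-bright, with only a low background percentage dividing, while the peptide-immunised mice should show clear CFSE dilution.

OT-1 cells respond to SIINFEKL bound to H-2Kb. They cannot recognise intact capsid, and neither retained protein nor antibody against it will trigger their receptor. Capsid could stimulate them only by being processed and displayed on class I, which you have supposed is no longer happening. Any display before day three is missed because the cells had not yet been transferred.

Since you are analysing whole spleen without a CD8 gate, it is reasonable to ask whether the capsid-specific B cells and CD4 helpers behind that antibody response could be counted as dividing cells. Those belong to the host and were never labelled, so they fall outside your CFSE-positive population. The donor cells are Rag1-deficient, so they include no B cells and essentially no conventional CD4 repertoire that could respond to capsid. The transferred NK and myeloid cells have no capsid-specific receptors, and any turnover they contribute should be similar in PBS recipients. The mice also have normal lymphocyte numbers, so homeostatic division should be slight and shared by both groups.

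A PBS-level result alongside a working positive control therefore means there was no detectable class I presentation from day three onward, even though capsid protein was still present at transfer.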